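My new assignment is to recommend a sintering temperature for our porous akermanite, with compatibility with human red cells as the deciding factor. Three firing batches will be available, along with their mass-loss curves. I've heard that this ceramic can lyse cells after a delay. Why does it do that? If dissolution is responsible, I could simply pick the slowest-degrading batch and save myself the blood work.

The cause hasn't been established. Rising pH, phosphate uptake and contact with rough surfaces or fragments are only candidates. A scaffold that loses more mass can be less hemolytic, so my curves can't make this choice. Nor can a one-hour assay, which can miss substantial later lysis.

I'll incubate equally loaded, separate triplicates for 1 and 24 hours, each time with untreated and water-lysed controls and cell-free blanks. From blank-corrected absorbances, I'll calculate 100 × (sample − untreated)/(lysed − untreated). I'll report both times and base my temperature recommendation on the 24-hour comparison.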